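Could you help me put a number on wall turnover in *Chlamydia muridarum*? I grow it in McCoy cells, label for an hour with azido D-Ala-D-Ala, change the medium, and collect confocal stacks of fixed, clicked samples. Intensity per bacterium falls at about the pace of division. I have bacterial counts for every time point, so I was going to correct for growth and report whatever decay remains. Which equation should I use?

Use L(t) = A·exp(−kt) + C, but on a chase in which synthesis is stopped. Changing the medium can leave an internal probe supply that replaces label as fast as it is lost. Your counts cannot correct for that, and unlabeled competitor may help very little.

1. Establish that the reversible inhibitor MP265, at 125 µM, abolishes labeling during a pulse in your species.
2. Label without drug, wash, and divide wells among inhibitor, vehicle and excess D-Ala-D-Ala. Collect at 0, 5, 15, 30, 45 and 60 minutes, then every hour, since most label could disappear within the first hour.
3. Return some inhibited wells to drug-free, probe-free medium at one hour, and fix after 30 and 60 minutes. Renewed staining exposes retained probe, whether stored or recycled.
4. Fit the inhibited series using integrated intensity per inclusion minus background. Report ln(2)/k as the label half-life during synthesis arrest, as the drug could affect breakdown.

Confirm by counterstaining and viability testing that the bacteria survive, and repeat with a second blocker, such as 75 µM A22.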